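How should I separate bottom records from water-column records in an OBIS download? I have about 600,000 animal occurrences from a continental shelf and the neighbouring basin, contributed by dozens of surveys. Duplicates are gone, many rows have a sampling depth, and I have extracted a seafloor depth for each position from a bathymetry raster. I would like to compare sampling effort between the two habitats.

**Best answer:** Be prepared for about half of your depth-bearing rows to plot beneath the seabed, mostly on the shelf. Deleting them could leave a dataset that is only a few percent benthic. Bottom samples sit right at the cutoff, so slight errors could reject valid records.

Run two checks and give each its own count. First, exclude records reported deeper than a shelf-break contour, say 500 m, but positioned on its shallow side. Expect well under 1% to fail.

Then calculate d = sampling depth − seafloor depth, both positive downward, and choose a tolerance t from the reported depth accuracy. Records are planktonic when d < −t, benthic when |d| ≤ t, and flagged when d > t. Leave flagged rows out of the habitat comparison, but keep them for coverage, along with rows lacking depth.

Experience with other datasets is mixed, so measure your loss on a random sample first. Map the flags, vary t, and see where known bottom dwellers land before concluding that the seabed is undersampled.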